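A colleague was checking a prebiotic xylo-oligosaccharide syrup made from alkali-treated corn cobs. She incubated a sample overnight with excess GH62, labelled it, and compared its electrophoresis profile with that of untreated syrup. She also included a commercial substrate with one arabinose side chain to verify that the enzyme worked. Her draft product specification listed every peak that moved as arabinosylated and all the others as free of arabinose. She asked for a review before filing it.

The draft claims too much for the stationary peaks. Her control tests activity on isolated arabinose only. Where the adjoining xylose carries arabinose or glucuronic acid, GH62 can leave an arabinose attached despite a generous dose and a long incubation. The syrup may therefore be more branched than she reports.

The main repair is a parallel digest with GH51, which can remove these crowded residues. She should keep both existing controls. Peaks sensitive to both enzymes probably contain isolated arabinose, while those sensitive only to GH51 should be provisionally reclassified as containing crowded arabinose. Peaks resistant to both may have no arabinose or a capped one. A GH3 known to remove xylose caps can help there, although it too might be blocked by neighbours.

She should then match the debranched products to linear standards and support any stated linkage or position with tandem mass spectrometry or NMR. Because reports of this resistance are inconsistent, she should check both enzyme lots on defined isolated and adjacent substitutions before revising the specification.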